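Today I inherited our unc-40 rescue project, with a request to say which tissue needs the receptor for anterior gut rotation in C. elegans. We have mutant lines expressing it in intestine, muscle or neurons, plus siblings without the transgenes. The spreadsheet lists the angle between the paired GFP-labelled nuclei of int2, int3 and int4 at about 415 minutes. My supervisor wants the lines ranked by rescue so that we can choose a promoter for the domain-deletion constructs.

Any ranking depends on recognising an unrescued ring, and these angles can't do that reliably. Unrotated left/right cells can hold dorsal and ventral nuclei. Int3 and int4 should nearly always fail in unc-40, yet nuclei make the mutant look mild, so a useless transgene could appear to work.

Before we choose a promoter, I need every line reimaged at 395–440 minutes with gut and general membranes in separate colours. I'll reslice each ring transversely and set the midlines by the ventral neurons and the hypodermis between the dorsal muscles. I'll count rotation only where both cell boundaries have left those lines in the same rotational direction, making dorsal and ventral cells. Second rings with extra cells get their own column.

Int2 could still fool me, since it turns in roughly a third of mutants, mostly backwards. I'll follow left/right identity every eight minutes from before 340 minutes and require clockwise turning, viewed from the anterior.

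Once the nontransgenic siblings show the expected failure, I can rank rescue ring by ring against stage-matched wild type.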